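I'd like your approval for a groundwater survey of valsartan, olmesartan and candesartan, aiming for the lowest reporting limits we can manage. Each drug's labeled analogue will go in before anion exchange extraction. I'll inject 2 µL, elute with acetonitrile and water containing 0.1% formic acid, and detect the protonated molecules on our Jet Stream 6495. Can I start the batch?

Most reviewers would ask about extraction losses, but adding the labeled analogues beforehand accounts for those.

My concern is that you need maximum sensitivity from an eluent you haven't compared with any other. Compound families can respond very differently to an additive, and a poor match still gives tidy calibration lines, so nothing alerts you. With formic acid, your sartans may give a tenth of their possible signal, and wells with measurable contamination would be reported as nondetects.

On this source, 1 mM ammonium fluoride can increase [M+H]+ about tenfold for most sartans. This is an unexplained, class-specific effect: phenoxy and perfluorinated acids in negative mode change by only 20–40%. Treat tenfold as a planning figure, and before starting, run replicate 5–10 ng/mL standards with each additive. Flush well at the changeover and use wide windows to catch shifted peaks. Compare mean areas for each drug, and adopt fluoride if the weaker transitions reach a signal-to-noise ratio of 10 at lower concentrations.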